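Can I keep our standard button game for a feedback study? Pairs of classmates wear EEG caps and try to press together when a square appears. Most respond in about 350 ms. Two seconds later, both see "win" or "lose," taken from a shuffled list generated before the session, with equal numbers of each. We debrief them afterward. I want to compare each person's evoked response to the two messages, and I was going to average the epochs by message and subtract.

Yes, keep the game and use the ordinary difference wave.

Quick presses are a concern when wins are calculated from the rule |RT1 − RT2| < (RT1 + RT2)/8 and then interpreted as coordination. People reacting as fast as they can have similar latencies, so they collect wins without anticipating one another. That is when you would smoothly shrink the margin for fast responses and tell players that speed adds difficulty.

Your outcomes come from a list made in advance. No response strategy can earn extra wins, and you are asking about the reaction to a message. There is no margin to adjust.

Cut epochs around feedback onset, correct to a prefeedback baseline, reject artifacts, and average each message separately for each person. Subtract win from lose, and account for classmates being nested in pairs in your statistics. Describe the outcomes as scripted in your report.

Labs have had mixed results with these games, so check your own version by asking at debriefing whether players believed the feedback.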